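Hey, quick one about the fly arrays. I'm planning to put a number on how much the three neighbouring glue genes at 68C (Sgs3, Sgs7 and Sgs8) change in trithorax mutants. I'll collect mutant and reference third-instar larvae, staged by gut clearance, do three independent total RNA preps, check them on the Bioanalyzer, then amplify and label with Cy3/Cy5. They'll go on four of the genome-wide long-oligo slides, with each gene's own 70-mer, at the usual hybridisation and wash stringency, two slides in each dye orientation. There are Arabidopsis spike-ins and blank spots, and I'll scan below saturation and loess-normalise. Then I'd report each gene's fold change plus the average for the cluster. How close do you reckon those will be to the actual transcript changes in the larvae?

If these numbers came out wrong despite clean controls, I'd first suspect the probes, because spike-ins and blanks can't reveal one glue transcript binding another's spot. The three genes are related, so one real change could in principle look like three. But appreciable cross-hybridisation to a 70-mer generally needs roughly 75–80% identity or a long perfect stretch. These genes have diverged considerably, and all three are abundant, so each probe's own target should dominate. A quick alignment of the oligos is sensible, but I don't expect trouble.

Next I'd consider that abundance itself, since glue transcripts could fill their spots even when the scanner isn't saturated. On a two-colour slide, though, both samples compete for the same sites, so the ratio largely survives. A few very bright genes are also unlikely to drag a robust, broad-span loess curve far, and your dye swaps deal with gene-specific dye bias.

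Finally, glue transcripts fall steeply before pupariation, so a consistent stage difference could produce a large change in all three. Gut clearance is the appropriate protection against that, provided you use the same clearance class for both genotypes. Any remaining mismatch would affect whether you credit the change to trithorax, while the arrays would still report the RNA in the larvae you collected.

I'd expect your estimates to be reasonably close, with the right direction for substantial changes and moderate fold changes within roughly 1.5-fold of the truth. Arrays tend to compress large ratios, so if a gene is nearly off and its mutant signal approaches background, report the change as a lower bound. Go ahead with the three individual values and their mean on the log scale, treating that mean as a summary of the cluster, since the genes aren't independent replicates.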